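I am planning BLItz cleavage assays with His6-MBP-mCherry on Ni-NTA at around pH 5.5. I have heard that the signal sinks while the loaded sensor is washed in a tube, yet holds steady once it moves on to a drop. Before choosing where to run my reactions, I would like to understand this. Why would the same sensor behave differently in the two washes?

The usual move is to compare the two washes and credit the drop, but the drop also comes later. Acid may loosen the tag, and released protein might rebind in a small volume, or the loose protein may simply be gone by then.

I will run one loaded sensor through enzyme-free tube, drop, fresh tube and fresh drop, for 60 seconds each, comparing slopes and ignoring jumps. A flat second tube means washing time explains it, and either vessel works. If the decline restarts there and stops in the drop, I will measure in drops.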